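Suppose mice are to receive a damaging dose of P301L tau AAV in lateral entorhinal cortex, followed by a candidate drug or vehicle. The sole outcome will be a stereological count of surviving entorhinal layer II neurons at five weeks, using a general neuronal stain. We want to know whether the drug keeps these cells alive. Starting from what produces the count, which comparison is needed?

The count equals the starting number of neurons minus those lost. Randomization balances starting numbers, so the drug group's mean minus the vehicle group's mean estimates the neurons saved.

Reporter co-injection becomes necessary when labeled target cells are read as spread, because destruction of this pathway brings even a harmless reporter into them. Here only source neurons are counted, and downstream labeling enters neither term.

Proceed with drug versus vehicle. Count blind, check that the drug has not simply lowered tau expression, and take higher survival at comparable expression as protection.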